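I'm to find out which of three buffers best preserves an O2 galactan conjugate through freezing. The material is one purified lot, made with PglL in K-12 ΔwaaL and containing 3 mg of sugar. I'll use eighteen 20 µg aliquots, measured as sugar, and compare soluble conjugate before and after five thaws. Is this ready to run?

The source gives me pause, since it's a stock strain taken on trust, and a strain's oddities can pass for experimental findings. HepG2 cells barely express NSD1, so an uneventful knockdown there can be misread as redundancy. K-12 has leftover O-antigen genes, wbbH through wbbL, which can sharply reduce glycosylation with this enzyme and glycan. This lot may well have been made inefficiently.

To mislead me, though, that would have to affect my comparison or leave me short. Every tube comes from one lot and is scored against its own starting value, and I need only 360 µg. Production efficiency can't reorder the buffers. I'll dispense six aliquots per buffer and start as written.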